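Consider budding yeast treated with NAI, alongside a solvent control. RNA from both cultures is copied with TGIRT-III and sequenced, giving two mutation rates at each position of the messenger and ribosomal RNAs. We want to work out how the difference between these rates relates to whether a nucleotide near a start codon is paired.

Provisionally expect weak adenine signal, and never infer pairing from that alone. An extra mutation requires both an adduct and its conversion during copying, so approximately:

Treated rate − control rate = modification probability × conversion probability.

Pairing lowers the first factor, but base identity can affect either. With NAI and TGIRT-III, the product can be smallest for adenine, despite its strength in other SHAPE protocols. A shared scale would mistake this for structure. Because evidence is limited, hold structure constant by comparing bases at accessible, unpaired rRNA sites. A remaining adenine deficit implicates the assay, without revealing which factor fell.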